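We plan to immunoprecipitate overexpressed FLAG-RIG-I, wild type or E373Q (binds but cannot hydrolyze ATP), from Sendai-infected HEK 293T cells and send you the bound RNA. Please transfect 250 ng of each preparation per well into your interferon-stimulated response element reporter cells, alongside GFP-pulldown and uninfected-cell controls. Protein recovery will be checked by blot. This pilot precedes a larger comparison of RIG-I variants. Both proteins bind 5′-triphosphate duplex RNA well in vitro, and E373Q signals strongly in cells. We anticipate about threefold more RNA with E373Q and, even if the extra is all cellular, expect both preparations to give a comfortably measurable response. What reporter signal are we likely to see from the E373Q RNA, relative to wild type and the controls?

Let's start with the arithmetic. If E373Q brings down the same viral RNA as wild type within three times the total, then 250 ng contains a third as much agonist. That would probably still be measurable. But it requires the extra cellular RNA to come on top of an unchanged viral load, and do we know that?

The in vitro binding tells us the mutant can capture triphosphate duplexes when offered them, and the blot will tell us the protein was recovered. Neither tells us how much viral RNA it meets in a cell. ATP hydrolysis helps RIG-I release self RNA, so E373Q may already be occupied by abundant host duplexes, such as ribosomal RNA. Overexpression might leave some protein free, though, so competition alone needn't eliminate capture.

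Then there's the strong signaling. It sounds reassuring, but this mutant signals on self RNA without infection. Assuming it is expressed before Sendai is added, those cells get a head start on making interferon and antiviral proteins, while wild-type cells remain comparatively quiet. Sendai's interferon antagonists are much less useful against defenses already in place. So I'd expect less replication, including fewer of the defective genomes that make its best RIG-I ligands. The viral RNA could be scarce even before competition and the threefold dilution.

Could the cellular RNA make up the difference? Probably not, because its activity depends on the mutant failing to let go. Once purified and put into reporter cells, it meets ordinary RIG-I, which should largely ignore it.

I'd therefore expect a clear response from infected wild-type RNA, and a much weaker one from E373Q RNA, plausibly at or near the GFP and uninfected controls. I wouldn't count on it being comfortably measurable. Run the pilot with one addition, Sendai RT-qPCR on the input lysates and eluates, so that a flat signal can be traced to less virus or less capture before you compare more variants.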